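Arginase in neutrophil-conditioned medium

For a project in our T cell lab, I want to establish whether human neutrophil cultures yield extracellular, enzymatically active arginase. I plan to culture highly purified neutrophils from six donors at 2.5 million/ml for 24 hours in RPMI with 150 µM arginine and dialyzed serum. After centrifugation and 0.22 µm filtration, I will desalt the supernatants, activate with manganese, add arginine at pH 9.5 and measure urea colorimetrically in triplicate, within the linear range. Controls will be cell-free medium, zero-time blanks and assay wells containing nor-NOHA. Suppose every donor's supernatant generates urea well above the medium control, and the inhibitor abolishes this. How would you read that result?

The color reaction reports urea, so the first question is whether it could appear without any arginase from your cultures. Urea carried over from the medium should be removed by desalting, with any remainder showing in the zero-time blanks. Citrulline can react in some urea assays, but it is also removed, and nitric oxide synthase is unlikely to make more without its cofactors at pH 9.5. Dependence on incubation, together with inhibition by nor-NOHA, makes either explanation improbable.

Serum is a more credible source, because dialysis retains bovine arginase and manganese would activate it. However, your cell-free medium contains the same serum, so if the cultures contributed nothing, their supernatants should match that control. Red cells also carry arginase, but neutrophils are rich in it, and trace contamination of a highly purified preparation is unlikely to explain a large signal in all six donors. Centrifugation and filtration exclude intact cells from the assay.

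Many neutrophils will be apoptotic by 24 hours, and some enzyme may escape from dying cells. That would undermine a claim of regulated secretion, but you are asking whether the cultures yield extracellular enzyme, which holds by either route. Similarly, manganese loading and alkaline pH reveal catalytic capacity under favorable conditions. They do not tell you how quickly the enzyme consumes 150 µM arginine at culture pH, or whether T cells would be affected, but your question does not depend on that.

I would read the result as good evidence that these cultures yield extracellular arginase that is enzymatically active under your assay conditions. I am fairly confident in that reading, since the risk of an unrelated signal surviving all these controls is low. Go ahead as planned.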